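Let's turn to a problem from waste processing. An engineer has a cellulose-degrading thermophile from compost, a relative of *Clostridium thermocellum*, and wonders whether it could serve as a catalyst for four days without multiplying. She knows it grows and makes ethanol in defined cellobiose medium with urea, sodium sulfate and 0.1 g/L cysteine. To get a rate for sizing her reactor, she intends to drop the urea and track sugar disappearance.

Four days is a long time to go without nitrogen. Before you withhold a nutrient, ask whether catabolism needs it too. Nitrogen-starved *C. thermocellum* gives out after a day or so with around half its cellobiose untouched, perhaps because ammonium activates enzymes that make pyruvate. If her isolate behaves similarly, she will underrate it.

I would have her keep the urea and try running the cells out of sulfur. Take away sodium sulfate, use chlorides for other bulk sulfates, and bring cysteine down to 0.01 g/L. Exclude oxygen carefully, because that leaves little reductant. Let washed cells finish growing, probably about one doubling, and start the clock when turbidity levels off.

Now, vanished sugar isn't necessarily fermented sugar. For every two moles of glucose released, deduct one mole from the cellobiose consumed, and build yields and rates on what remains. Give a rate for each time window, since activity may fade.

Remember that this is one laboratory's recipe for another species. She should pilot both limitations and see which sustains fermentation at constant OD.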